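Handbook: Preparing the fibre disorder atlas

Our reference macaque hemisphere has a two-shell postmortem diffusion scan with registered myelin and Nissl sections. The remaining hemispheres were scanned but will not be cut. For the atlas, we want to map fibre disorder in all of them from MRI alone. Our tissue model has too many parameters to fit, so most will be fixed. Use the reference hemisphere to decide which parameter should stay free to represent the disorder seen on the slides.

Regress the diffusion signal on all stain metrics jointly before choosing the free parameter. Disordered white matter often has less myelin, so a regression on dispersion alone can confidently indicate extra-axonal space replacing axons. You would then build a density atlas under the wrong name.

1. Compute stained area fraction and structure tensor dispersion per voxel for both stains. Inspect their correlations, because these show how much one metric can borrow from another.
2. Reduce each shell to its rotationally invariant mean (l=0) and anisotropy (l=2). Dispersion and axon loss lower anisotropy similarly, but dispersion preserves the mean. A small mean shift borrowed from density can therefore decide the result.
3. Fit Y = Xβ, with those summaries in Y and an intercept plus all four centred metrics in X. This step matters most, since it estimates dispersion's effect at constant density. The intercept gives the baseline signal.
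4. Calculate Δy = βδ, where δ is the metric's 0.1th to 99.9th percentile range. Bootstrap voxels for its covariance C, so that noisy measures count less.
5. Draw about 20,000 parameter sets from fixed-tissue priors. Perturb each parameter, moving fractions in opposing pairs to keep their sum at one. Learn the signal derivative's mean μ and covariance Σ as functions of baseline. This avoids fitting the degenerate model.
6. Score each candidate using Δy ~ N(aμ, a²Σ + C). Integrate over positive and negative a, since the change's size and direction are unknown, then normalise across candidates.
7. Repeat with each metric alone. A different winner exposes shared variance.
8. Plot measured against predicted patterns and calculate their chi-squared distance, because even a poor match can score nearly 100%. Pure dispersion should leave every shell's mean effectively unchanged. Record mismatches as unexplained.

The method has had little validation, so complete both checks before committing the atlas. It tests one parameter or fraction swap at a time and cannot adjust for unstained features, including unmyelinated axons.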